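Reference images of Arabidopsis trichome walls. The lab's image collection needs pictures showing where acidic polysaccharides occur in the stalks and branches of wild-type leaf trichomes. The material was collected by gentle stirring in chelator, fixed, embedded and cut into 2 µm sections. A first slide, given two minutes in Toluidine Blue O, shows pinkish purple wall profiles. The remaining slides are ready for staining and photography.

1. Note the form of the specimen, since it determines the timing. Whole trichomes collected by stirring should get about an hour in this dye, probably because their undamaged walls admit it slowly. These have been sectioned, so the wall interior lies exposed and the routine short stain is appropriate.
2. Cover the sections with the same dye solution for two minutes. The first slide shows that this works, and an hour is unnecessary.
3. Rinse briefly with water to clear the background. Keep the rinse consistent, because prolonged washing can draw dye out.
4. Mount in water or buffer and photograph under bright field with fixed settings, so that colors can be compared between slides.
5. Label pinkish purple walls as positive for acidic polysaccharides. Note faint and clear profiles separately, so that weak color is not confused with none.
6. Put the section thickness and staining time in each caption. Both affect intensity, and anyone reusing the protocol needs to know that the two minutes applied to cut material.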